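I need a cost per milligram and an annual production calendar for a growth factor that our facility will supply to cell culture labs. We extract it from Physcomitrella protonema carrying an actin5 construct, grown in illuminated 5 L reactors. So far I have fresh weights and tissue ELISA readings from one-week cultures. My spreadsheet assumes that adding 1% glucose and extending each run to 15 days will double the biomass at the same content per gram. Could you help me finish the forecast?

Your forecast depends on milligrams per run, and the glucose threatens that figure. With actin5 expression in the light, 1% glucose can cut content per gram by roughly an order of magnitude in a fortnight while adding little biomass. Sucrose can be just as damaging, even when the first week looks fine. Both encourage caulonema, as the yield-enhancing hormone auxin does, but that resemblance does not extend to production.

Establish the yield this way before quoting a price.

1. Prepare Knop medium with microelements, 1 g/L MES and no sugar, at pH 5.5. Start illuminated cultures at about 100 mg dry weight per litre.
2. Set untreated runs against runs receiving 10 µM of the auxin 1-naphthaleneacetic acid.
3. Compare dosing on day 3 with days 5 and 7. Early dosing can help considerably in fed-batch operation, but may not in semi-continuous culture.
4. Record biomass, nitrate and tissue growth factor through day 15, using at least three cultures per condition.
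5. Choose the condition with the greatest total yield, calculated as content per gram of fresh weight times fresh weight harvested. Auxin can lower biomass, so content alone overstates its value.
6. Schedule harvest at the observed maximum, which you should look for around days 7–9. Watch for nitrate depletion and brown medium, but do not budget on extra nitrate prolonging production.

Cost per milligram is then the cost of a run divided by the milligrams recovered after purification. Annual runs per reactor equal available days divided by the sum of culture and turnaround days.

What is known about sugar here is limited to one line, protein and promoter, at 1%. If you still want a glucose scenario in the spreadsheet, base it on your own cultures, assayed beside sugar-free controls up to harvest.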